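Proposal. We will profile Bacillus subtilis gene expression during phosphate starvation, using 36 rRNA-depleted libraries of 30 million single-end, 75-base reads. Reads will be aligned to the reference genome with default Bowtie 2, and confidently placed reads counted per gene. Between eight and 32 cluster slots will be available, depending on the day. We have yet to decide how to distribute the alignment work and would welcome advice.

Review. Dividing FASTQ files often raises fears of separating mates, but single-end reads have none. A subtler issue is whether a read's result depends on the company it keeps, as it can when software accumulates information during a run. HISAT2, for example, reuses splice sites from earlier reads. Aligning in chunks makes some of its multimapped reads look unique, probably because each chunk misses junctions that would expose other placements. A chunk count that changed daily could then create differences between samples.

That requires something to be learned from one read and applied to another. Bowtie 2 learns no junctions and aligns each read independently against a fixed index, so a chunk has all the information that a whole run would. Split the files at record boundaries to suit whatever slots are free, align the pieces, merge each library's output and count as usual.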